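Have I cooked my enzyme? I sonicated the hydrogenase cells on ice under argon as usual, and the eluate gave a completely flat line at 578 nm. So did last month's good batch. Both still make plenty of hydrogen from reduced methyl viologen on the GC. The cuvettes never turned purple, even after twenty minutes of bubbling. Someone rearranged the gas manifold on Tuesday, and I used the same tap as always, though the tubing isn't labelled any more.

Almost certainly not. Both batches still make hydrogen, and last month's fails in the same cuvette assay, so my bet is that your tap now delivers nitrogen or argon. Without hydrogen, the viologen stays colourless.

Trace the line to its cylinder, or inject a sample from the tap into the GC. Then repeat with known hydrogen and last month's enzyme, which should turn the cuvette purple within minutes.

If the gas really is hydrogen, suspect air entering through a disturbed fitting. Add dithionite until a faint purple persists. Rapid fading means oxygen, so check the connections and septa, while no colour even with excess fresh dithionite means you should remake the viologen.

Label the tubing, and check your argon line too, since it may also have been swapped.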